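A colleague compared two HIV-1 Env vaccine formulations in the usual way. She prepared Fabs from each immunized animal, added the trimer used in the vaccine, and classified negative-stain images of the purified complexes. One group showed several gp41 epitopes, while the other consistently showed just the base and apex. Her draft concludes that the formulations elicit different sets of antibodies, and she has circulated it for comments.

Map every animal again on a related heterologous trimer, and combine that result with its matched map before comparing formulations. The matched trimer can leave antibodies undetected, especially at conserved gp41 sites, and it can do so throughout a group. Consistent negatives therefore do not establish the draft's conclusion.

The added trimer should be stable, native-like, new to the animals and recognized by their sera. Roughly 85% amino acid similarity is a reasonable starting point, although the optimum is unknown. Prepare separate complexes for the two probes, holding conditions and particle counts comparable, and record disassembly alongside epitopes. Retain the matched data, since apex responses may disappear on the other trimer.

Present the comparison for each probe and for their union. A difference that disappears may concern dominance or detectability. How often this happens is poorly known, so repeat the matched complexes and test decisive negatives with epitope-mutant binding assays. Without further work, the draft should restrict its claim to dominant responses.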